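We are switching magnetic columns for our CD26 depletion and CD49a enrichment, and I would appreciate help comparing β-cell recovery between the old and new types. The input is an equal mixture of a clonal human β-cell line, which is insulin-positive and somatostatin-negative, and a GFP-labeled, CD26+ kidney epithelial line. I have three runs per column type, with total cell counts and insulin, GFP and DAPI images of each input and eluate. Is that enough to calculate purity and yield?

Your existing measurements are enough. The concern with this sort arises when the input contains δ cells, as differentiated islet clusters do, because they can be captured alongside β cells and go unrecognized without a somatostatin antibody. Your input consists of two defined lines, neither of which supplies δ cells, and you already have a marker for each.

Score several hundred nuclei per sample, using the same thresholds throughout. Calculate purity as insulin-positive, GFP-negative cells divided by all DAPI+ cells, and report the GFP-positive share as epithelial carryover. For yield, multiply eluate purity by the eluate cell count, then divide by input purity multiplied by the input cell count. Plot the individual runs for both column types so that you can judge any difference against the variation between runs. Choose the column with the better yield at a purity you can accept.

If you later load stem-cell-derived islets, check those eluates for insulin and somatostatin together, since δ carryover appears in some labs' hands and not in others.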